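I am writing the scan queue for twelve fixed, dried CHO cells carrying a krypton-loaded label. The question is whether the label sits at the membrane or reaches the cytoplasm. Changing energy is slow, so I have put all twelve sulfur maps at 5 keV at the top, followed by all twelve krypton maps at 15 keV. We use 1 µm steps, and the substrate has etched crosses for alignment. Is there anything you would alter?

What stands out is that every cell receives its 5 keV exposure before you locate the krypton. At equal fluence, a thin specimen takes roughly ten times the dose at 5 keV that it takes at 15 keV, and it can shrink despite fixation and drying. Membrane label could then seem cytoplasmic against the old outline. Your crosses do not shrink with the cell, so they cannot repair this.

Rebuild the queue as follows.

1. Photograph all twelve cells, and focus and test dwells on others.
2. **Run all twelve krypton maps before going down in energy**, keeping full spectra.
3. If zinc or another native element already outlines the cells, stop there. Otherwise, collect sulfur as quickly as a clear edge allows.
4. Fit the spectra and align on the crosses. If the sulfur edge misses any native-element edge in the first scan by more than about a beam width, use that scan or the original photograph for the outline.

Experience elsewhere is mixed, and dose is only a plausible cause. Photograph the cells again afterwards to see whether yours changed size.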